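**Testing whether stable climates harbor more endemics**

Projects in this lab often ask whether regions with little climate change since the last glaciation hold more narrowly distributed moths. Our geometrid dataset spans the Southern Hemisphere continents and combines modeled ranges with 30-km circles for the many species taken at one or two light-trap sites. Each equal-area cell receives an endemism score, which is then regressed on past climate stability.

1. **Score cells by summing 1/(A + c) over all species present, with A as range area and c initially 60,000 km².** Circles usually understate ranges, so plain 1/A would have the regression explaining trap placement. A floor near circle size falls far short of the ranges these moths may occupy.
2. **Map the top 10% of land at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km².** The default was judged by eye and is unvalidated, and small constants alone can share artifacts.
3. **Before testing climate, fix c at the lowest value that fades most trap-site dots and retains well-documented small centers.** Excessive damping turns the response into species richness. Flightless lineages may need less.
4. **Compare scores with smoothed record density, and include density as a covariate.** Damping leaves some bias, and collectors may have favored stable regions.
5. **Fit the regression, allowing for spatial autocorrelation, and repeat it across constants.** An association found only at small c may reflect collecting, so report that dependence.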